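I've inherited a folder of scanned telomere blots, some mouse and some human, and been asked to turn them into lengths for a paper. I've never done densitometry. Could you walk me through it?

You'll measure the signal down each lane, convert position to size using the ladder, and calculate a mean terminal restriction fragment (TRF) length. Fiji and a spreadsheet are enough, or WALTER offers a guided route that helps with large batches.

First, find the original TIFFs, lane identities, ladder sizes and methods. Set aside saturated exposures, whose lane profiles have flat tops. Check the gel type too: human TRFs usually run at about 5 to 15 kb, while common lab mice have 30 kb or more and need pulsed-field gels. Signal piled up at the top of an ordinary gel supports only a lower limit.

In Fiji, rotate the image so lanes are vertical, and invert it if necessary so stronger signal gives higher values. Draw a wide line down the ladder, choose Analyze, then Plot Profile, and export the values. Repeat for each sample and an empty background strip, keeping the same width and starting height.

Identify ladder bands by their spacing, since some may be missing. Plot log size against distance for each blot, interpolating between markers if it curves. This gives a length, L, for every row of the profile.

Subtract background to get each row's signal, OD, then calculate ΣOD / Σ(OD/L) across the whole smear, excluding the wells. This corrects for longer telomeres binding more probe. For native in-gel hybridization to the overhang, use Σ(OD × L) / ΣOD instead. Apply one boundary rule throughout, and exclude sharp bands that recur across samples, which are often internal repeats.

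Start with one good blot and have a colleague measure it independently. Agreement within about 5% is reassuring, and larger gaps usually trace to the ladder or background. Use any shared reference sample to check agreement between blots.

For the paper, analyze the species separately and report the enzymes, gel type and formula. Call the values mean TRF lengths, because they include subtelomeric DNA: a few kb in humans, but roughly 10 kb in C57BL/6 mice with HinfI. To give repeat lengths or compare species, subtract each species' own offset and report the result as approximate beside the raw TRF. Other strains and enzymes may differ. To estimate your mouse offset, plot mean TRF against ΣOD and extrapolate to zero signal, using one denatured blot with equally loaded, same-strain samples spanning a wide length range. Rankings and kb differences within a strain need no correction.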